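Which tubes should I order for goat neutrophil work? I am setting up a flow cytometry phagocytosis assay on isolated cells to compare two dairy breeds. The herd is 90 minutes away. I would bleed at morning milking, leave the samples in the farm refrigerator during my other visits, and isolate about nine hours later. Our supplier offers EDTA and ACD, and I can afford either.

Your nine-hour wait is likely to matter more than the tube. In cattle, neither anticoagulant keeps refrigerated neutrophils intact for a working day. Roughly a fifth are dead or dying by six hours, and a third or more are apoptotic by twelve. Those estimates are thinly supported and may not transfer to goats, so use three hours as a provisional limit and test it.

Pick one anticoagulant and count from the first goat bled to the start of isolation. With 90 minutes of driving, 15 for packing and handover, and 15 spare, you have an hour to bleed. Drive straight back or hire a courier. Alternate the breeds and log each delay, since phagocytosis can shift even within three hours.

Beforehand, take paired tubes from several goats, isolating one immediately, on site if necessary, and the other at your longest planned delay. Compare phagocytosis and the share of granulocyte-marker-positive neutrophils negative for both annexin V and propidium iodide. Trypan blue would count early apoptotic cells as alive. Count the individual preparations reaching 80% viability, and accept longer storage only if it passes this check.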